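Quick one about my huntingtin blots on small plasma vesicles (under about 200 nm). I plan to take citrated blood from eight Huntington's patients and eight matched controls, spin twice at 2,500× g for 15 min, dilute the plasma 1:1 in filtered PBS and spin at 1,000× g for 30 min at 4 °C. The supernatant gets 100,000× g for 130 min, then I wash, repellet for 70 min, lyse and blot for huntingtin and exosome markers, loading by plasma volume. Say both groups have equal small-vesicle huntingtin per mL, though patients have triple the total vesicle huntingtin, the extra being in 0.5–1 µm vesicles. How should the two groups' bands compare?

Your bands will report whatever reaches the final pellet, so the question is where the 0.5–1 µm vesicles go. The two 2,500× g spins remove platelets, but this is also a standard way to prepare plasma for microvesicle analysis, because many microvesicles stay suspended. The 1,000× g spin adds only another mild clearing step.

Could these spins together remove the excess anyway? Assuming a density about 0.03–0.05 g/mL above plasma, a 1 µm vesicle sinks roughly 2–4 cm in each 2,500× g spin, while a 0.5 µm vesicle sinks only 0.5–1 cm. In a column a few centimetres deep, you would lose most of the largest vesicles, but perhaps half of those near 0.5 µm would survive all three spins. The patients' excess is at least twice the small-vesicle signal, so even 20% carryover adds at least 40% of that signal.

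The survivors then pellet efficiently at 100,000× g. Washing removes soluble protein, but the large vesicles repellet, and lysis pools their huntingtin with that from the small ones. Loading by plasma volume preserves the difference. Exosome markers could look similar between groups, making it appear that patients pack more huntingtin into each small vesicle.

I would therefore expect stronger huntingtin bands in the patients, despite equal small-vesicle huntingtin. A rough estimate is 1.3- to 2-fold, depending on vesicle size, density and tube geometry, approaching threefold only if large vesicles are recovered about as well as small ones. To measure the fraction you want, replace the 1,000× g step with 10,000–20,000× g for 30 minutes, then pass the supernatant gently through a 0.22 µm filter before ultracentrifugation. Check the final size distribution and blot the intermediate pellet too. The patient excess should appear there, leaving the small-vesicle bands about equal.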